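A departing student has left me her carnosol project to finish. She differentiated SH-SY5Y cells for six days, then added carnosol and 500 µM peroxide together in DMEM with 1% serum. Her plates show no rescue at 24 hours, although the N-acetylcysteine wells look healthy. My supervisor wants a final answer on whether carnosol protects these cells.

Those healthy control wells tempt me to say no, but N-acetylcysteine works in both DMEM and Neurobasal, whereas other protection can stay hidden in low-serum DMEM. I'll put sister cultures into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 the day before treatment. I can keep her simultaneous dosing, since rescue there need not require pretreatment. I'll compare both media at peroxide doses giving equal injury, with 5 µM carnosic acid as my medium-sensitive reference. The effect is documented only for that compound, so carnosol's answer must wait for my plates.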